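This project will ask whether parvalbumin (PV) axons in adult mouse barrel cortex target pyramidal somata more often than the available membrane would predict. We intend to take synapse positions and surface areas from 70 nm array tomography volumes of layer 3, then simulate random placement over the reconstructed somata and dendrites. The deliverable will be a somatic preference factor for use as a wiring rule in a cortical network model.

The preference factor depends most on which synapses enter the position table. A conventional table of gephyrin-positive PV boutons omits around 10 percent of dendritic synapses in such volumes, but from 20 percent to a third of somatic ones. With 70 percent retained on somata and 90 percent on dendrites, a true preference of 1.3 would appear as about 1.0, and we would wrongly build random wiring into the model. This imbalance is established although its mechanism is not, and more simulations cannot remove it.

First, the table will be built with no gephyrin filter. An entry will need a PV bouton positive for GAD, VGAT and synapsin over a minimum of two serial sections, with GABA-A receptor α1 immediately opposite in one. Gephyrin signal will be stored as an attribute of that entry.

Second, we will audit detection, as it is unproven that α1 finds all synapses or samples the two surfaces more equally. About 100 somatic and 100 dendritic PV/VGAT contacts on layer 3 pyramidal cells will be chosen without sight of either postsynaptic stain. We will then determine how often each stain is lacking in each set, and offset the channels to measure accidental matches. No correction factor will be imported from other material.

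Third, we will calculate for each cell:

Preference = (somatic synapses ÷ somatic area) ÷ (dendritic synapses ÷ dendritic area).

Fourth, we will repeatedly scatter that cell's synapses at random over its reconstructed surface, and compare the measured preference with the simulated distribution. Results will be summarized by animal.

Fifth, we will repeat the calculation for all PV/VGAT contacts. Some of those may not be synapses, but the comparison will show how strongly the answer depends on receptor confirmation.

The network model will receive the receptor-confirmed preference factor, with the all-contact value and the detection audit attached.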